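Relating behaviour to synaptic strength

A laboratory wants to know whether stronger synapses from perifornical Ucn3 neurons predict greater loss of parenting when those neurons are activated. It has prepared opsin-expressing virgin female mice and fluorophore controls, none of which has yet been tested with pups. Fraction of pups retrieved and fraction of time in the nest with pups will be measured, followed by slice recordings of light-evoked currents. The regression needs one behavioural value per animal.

These females have yet to meet a pup, so measuring their parenting will also train it. Write performance in session t as

y(t) = a + L(t) − E(t),

where a is individual aptitude, L is learning and E is suppression by light.

Subtracting a stimulated session from an initial baseline assumes that the baseline leaves E intact. However, one unstimulated introduction can push later E towards zero, leaving nothing to correlate with synaptic currents. No subtraction repairs that. The first encounter must therefore be stimulated, and the reference must come afterwards, giving ON, OFF, ON.

Assuming no carryover, E(2) = 0, so

d = y(2) − y(3) = E(3) − [L(3) − L(2)].

Identically tested controls estimate the learning term, provided both groups learn similarly. Hence z = (d − mean control d)/s estimates standardised suppression, with s the pooled within-group standard deviation of d. Average z across both measures and regress it on current amplitude.

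The score is unvalidated and mixes acute with cumulative effects, and the order evidence is sparse. First confirm that controls improve, groups are similar during OFF, and scores spread more widely among opsin females.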